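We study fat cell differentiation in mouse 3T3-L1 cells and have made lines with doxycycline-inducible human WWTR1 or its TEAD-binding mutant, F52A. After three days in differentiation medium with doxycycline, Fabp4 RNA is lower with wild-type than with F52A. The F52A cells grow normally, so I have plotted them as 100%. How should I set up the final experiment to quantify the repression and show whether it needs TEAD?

Make an inducible GFP line in the same vector and measure both WWTR1 constructs against it. Plotting F52A as 100% assumes that it leaves Fabp4 alone, and normal growth cannot establish that. The protein retains domains that bind other partners. In virus-positive Merkel carcinoma cells, it can even raise T antigen expression, which wild-type lowers. That evidence is narrow and may not carry over to cells like yours, which already express YAP1, so allow for movement either way.

1. Differentiate all three lines side by side, each with and without doxycycline. This separates the effect of induction from differences in how readily the lines differentiate. Set the number of independent repeats from pilot variance.

2. Take RNA while the cells are healthy, for which day 3 is a reasonable start. Around day 6, check protein, viability and EdU incorporation, using enzymatic dissociation for any cell counts.

3. Confirm comparable expression of the two WWTR1 proteins, and check that only wild-type induces Ccn1. This verifies the TEAD defect without proving that F52A is otherwise inactive.

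4. Convert normalized Fabp4 values to L = log2(induced/uninduced). Calculate W = L(wild-type) − L(GFP) and M = L(F52A) − L(GFP). Plot both with confidence intervals and use two-sided tests.

5. Read the two together. If W is negative and M is near zero, TEAD-dependent repression is supported. If M is positive, that conclusion holds, but the mutant has its own activity and your original plot overstated repression. If both are similarly negative, consider TEAD-independent action or overexpression stress.

6. Check that FABP4 protein tracks the transcript, and describe any TEAD dependence without claiming direct action at the promoter.

To see what is at stake, imagine wild-type at 70% of GFP and F52A at 140%. Your current graph would show a 50% reduction where the real one is 30%, and it would hide the mutant's effect entirely.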